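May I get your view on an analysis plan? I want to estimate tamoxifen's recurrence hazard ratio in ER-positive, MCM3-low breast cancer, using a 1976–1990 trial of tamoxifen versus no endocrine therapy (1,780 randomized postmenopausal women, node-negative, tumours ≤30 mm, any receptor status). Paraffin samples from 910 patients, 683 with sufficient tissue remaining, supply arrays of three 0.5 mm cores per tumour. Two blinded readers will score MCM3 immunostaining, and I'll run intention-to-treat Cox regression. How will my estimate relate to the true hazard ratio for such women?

Let's start with who reaches our analysis. We go from 1,780 women to 910 with blocks and 683 with enough tissue, about 38%, before selecting ER-positive, MCM3-low tumours. That looks like a worrying loss, but the tissue was removed before treatment, so tamoxifen cannot have changed its quantity or staining. Selecting on those features preserves the randomized comparison. Serious bias would need block availability to depend on outcome differently in the two arms, and nothing here suggests that.

We probably do lose more of the smallest tumours, which could raise the recurrence rate in both arms. To shift the hazard ratio, however, tamoxifen's proportional effect would have to vary substantially with size. Among node-negative tumours of at most 30 mm, a large difference is unlikely. We can check by comparing baseline features and treatment effects in the included and excluded women.

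Next we ask whether three small cores from old blocks identify MCM3-low tumours correctly. Patchy expression or faded antigen could put some high tumours in our low group. That would happen equally in both arms and pull our estimate towards the effect in MCM3-high disease, which is not necessarily towards one. For illustration, true ratios of 0.5 and 0.8 with 15% contamination would give roughly 0.54, a small shift.

We should therefore expect an approximately unbiased estimate of the true hazard ratio for assignment to this trial's tamoxifen regimen in such women, with chance as the main source of discrepancy. If we have roughly 250–400 eligible women and 60–100 recurrences, the 95% interval will extend by a factor of about 1.5–1.7 either way, so an estimate of 0.5 might span roughly 0.3–0.8. The plan is sound for that purpose, although claiming that MCM3 predicts benefit would also require a treatment-by-MCM3 interaction test.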